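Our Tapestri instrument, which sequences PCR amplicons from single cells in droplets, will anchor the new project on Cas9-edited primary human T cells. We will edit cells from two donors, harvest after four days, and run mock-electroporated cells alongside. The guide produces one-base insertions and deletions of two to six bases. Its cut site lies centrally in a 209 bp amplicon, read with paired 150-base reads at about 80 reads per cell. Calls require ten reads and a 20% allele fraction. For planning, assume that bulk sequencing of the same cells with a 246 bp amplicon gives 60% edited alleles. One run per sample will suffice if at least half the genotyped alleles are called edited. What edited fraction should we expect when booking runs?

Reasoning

The bulk measurement puts the starting expectation at 60%, and the single-cell figure should differ much only if edited and unedited alleles are recovered or recognized unequally. I first check whether the edits could escape the reads. A central cut lies about 105 bases from either end, so each 150-base read extends roughly 45 bases beyond it. Changes of one to six bases should align readily and lie far from the primers. They alter product length by at most 3%, too little for much amplification bias. The 246 bp bulk amplicon sees essentially the same alleles.

Next come the calling thresholds. At 80 reads, a heterozygous cell should give about 40 edited reads, and needs only 16. Even at ten reads, balanced sampling gives fewer than two edited reads just 11 times in 1,024, or about 1%. Coverage will vary, but cells below ten reads leave both the numerator and the denominator, reducing yield without shifting the fraction.

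Allele dropout deserves more thought, because each droplet starts with only one copy of each allele. Losing the edited copy makes a heterozygote look unedited, while losing the other makes it look fully edited. With nearly identical templates, these errors should be about equally common. They distort the counts of cells with one or two edited copies, but largely cancel in the overall allele fraction. Occasional droplets containing two cells likewise have little net effect.

Finally, editing could still be changing at four days, or differ between donors, but the bulk figure comes from the same cells and already includes those effects. Sampling error is small too. Even with only a thousand genotyped cells and perfectly correlated alleles, the standard error would be about 1.5 percentage points, against a ten-point margin.

I would expect about 60% of genotyped alleles to be called edited, give or take a few points, and am quite confident it will exceed half. Book one run per sample as planned.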